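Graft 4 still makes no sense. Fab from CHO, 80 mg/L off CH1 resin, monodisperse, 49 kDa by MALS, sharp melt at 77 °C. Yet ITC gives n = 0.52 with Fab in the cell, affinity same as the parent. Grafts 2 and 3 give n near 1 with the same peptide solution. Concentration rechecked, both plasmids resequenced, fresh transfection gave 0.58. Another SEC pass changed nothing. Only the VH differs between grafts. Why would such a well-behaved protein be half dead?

My best bet is that half your protein is Fd homodimer (two VH-CH1 chains, no light chain). Some VH sequences allow its secretion, and it would bind CH1 resin, match Fab in size and could melt sharply. The real Fab would supply the normal affinity.

Run intact LC-MS, reduced and nonreduced. Only the nonreduced run shows which chains are paired:

- If you see twice the Fd mass (less 2 Da per disulfide), polish on kappa resin (or lambda, as appropriate). Expect inactive flow-through and an eluate with n near 1. Next time, try up to five times as much light plasmid as heavy, then recheck mass and ITC.
- If you see only heterodimer, look for a mass shift indicating a VH modification, such as a capped cysteine, and mutate that site.

If both look normal, try separating the forms by cation exchange, or proceed with graft 2 or 3.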